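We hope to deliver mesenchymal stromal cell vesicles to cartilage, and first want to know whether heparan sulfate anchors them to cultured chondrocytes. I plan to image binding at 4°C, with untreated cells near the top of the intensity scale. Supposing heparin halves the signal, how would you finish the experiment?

Lower the gain to accommodate a several-fold rise as well as a fall, since saturation would understate an increase. Heparin binds uninfected Hs27 fibroblast vesicle preparations and partly blocks their cold attachment to Hs27 cells, but digesting either partner's heparan sulfate lifts binding about 2- to 2.5-fold. Laboratories' findings differ, and this isn't established for chondrocytes, so test yours. Compare heparinase-treated and mock-treated cells at 4°C in paired repeats, matching vesicle doses and unsaturated settings. Let digestion decide how you describe the sugar's role.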